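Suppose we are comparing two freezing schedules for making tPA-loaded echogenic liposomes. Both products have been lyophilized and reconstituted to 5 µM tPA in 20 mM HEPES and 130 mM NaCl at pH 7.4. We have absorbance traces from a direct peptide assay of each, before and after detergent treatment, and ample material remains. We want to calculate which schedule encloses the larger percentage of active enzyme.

Add excess PAI-1 to intact liposomes and measure the activity that survives. The reason follows from what contributes to each rate.

Call the exposed activity X and the enclosed activity E. Let p be the fraction of E that the peptide detects in intact particles. PAI-1 is a protein and reaches E only after lysis. Ideally, four treatments give these rates:

- Buffer gives A = X + pE.
- PAI-1 gives B = pE.
- Detergent gives C = X + E.
- Detergent followed by PAI-1 gives D ≈ 0.

The usual difference, C − A, equals (1 − p)E, which recovers E only if p is zero. In these liposomes p can approach one, so the difference can vanish despite good loading. In that case, **percent enclosed = 100 × B/A**. Although B looks like an inhibition control gone wrong, its disappearance in D identifies it as shielded enzyme.

Obtain the rates as follows.

1. Set up all four treatments at equal final volumes for each product and for matched free tPA.
2. Incubate C and D with 0.5% Triton X-100 for five minutes at room temperature.
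3. Give B and D a two- to fourfold molar excess of active PAI-1 over total tPA for another five minutes.
4. Dilute 40-fold, then serially, in buffer containing 1 mg/mL BSA.
5. Combine 100 µL with 100 µL of 2 mM Pefachrome tPA. Take blank-corrected initial slopes at 405 nm where rate scales with concentration.
6. Confirm that free tPA is almost entirely inhibited, that B plateaus with increasing PAI-1, and that D lies well below B.
7. State the background, 100 × D/C, beside each result. Expect a few percent.

Laboratories disagree about how much lysis adds, so test the assumption about p. Divide C by the factor by which Triton changes free tPA activity. If this corrected C clearly exceeds A, use the fact that A − B = X for any p, giving **100 × [1 − (A − B)/C]**. Either formula measures shielding without proving that the enzyme lies in the lumen.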